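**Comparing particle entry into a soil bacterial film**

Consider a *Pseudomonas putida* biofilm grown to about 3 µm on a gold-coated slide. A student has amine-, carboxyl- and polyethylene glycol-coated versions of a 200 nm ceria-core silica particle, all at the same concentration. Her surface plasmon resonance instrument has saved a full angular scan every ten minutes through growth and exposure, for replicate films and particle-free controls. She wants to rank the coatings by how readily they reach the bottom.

The best early evidence is the reflectivity at the bottom of the dip. Particles entering the sensed region, the lowest 300–400 nm, scatter or absorb light and raise this minimum. The resonance angle is ambiguous because added particles push it up while loosening of the film pulls it down. It can fall for around eight hours with penetrating and non-penetrating particles alike.

1. Fit each dip locally to obtain its angle θ and minimum reflectivity R. Never stretch each scan to a common range, since that erases the depth changes.
2. Check that both quantities had plateaued before injection. During growth, θ should climb, while R typically rises slightly and subsides.
3. With injection at t₀, calculate ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀). Subtract the corresponding control changes and plot both against time.
4. Rank the coatings by how far and how quickly ΔR rises, counting only sustained changes beyond control and replicate variation. This is the decisive step. An early negative Δθ establishes neither detachment nor failed entry.
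5. Plot ΔR against Δθ. Penetration produces a rising trace and weak interaction a horizontal one. Early movement may be upward and to the left.
6. Continue for 24–48 hours where possible. An eventual rise of θ above baseline supports basal accumulation.
7. Fit a Fresnel model with separate basal and bulk layers, looking for an increased imaginary refractive index in the basal one. Expect poor fits as the film becomes heterogeneous.
8. Confirm particle depth by confocal imaging, because restructuring can also raise R.

Waveguide tracking is unreliable at this thickness. The feature can be faint and disappear as the total internal reflection edge rounds, and rounding also accompanies ordinary maturation.

Support for this procedure covers one species and one particle design, so establish timings in your own system. Compare only particles of similar size, composition and concentration, and remember that a flat ΔR cannot exclude entry by weak scatterers.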